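Skimming a soft agar result, I could easily decide that the tumour suppressor p53 does nothing. Mammary cells carrying RAS and other growth-promoting genes can form colonies with or without it when continuously supplemented. Yet withholding EGF, insulin and hydrocortisone for three days holds back the p53-intact cells, possibly by supplying the stress that engages it.

Note to self: a comfortable assay can hide whatever operates only under strain.

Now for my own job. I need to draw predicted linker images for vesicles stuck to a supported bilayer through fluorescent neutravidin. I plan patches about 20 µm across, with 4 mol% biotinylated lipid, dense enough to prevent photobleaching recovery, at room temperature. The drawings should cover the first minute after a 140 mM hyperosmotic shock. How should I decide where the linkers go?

My photobleaching test is the well-fed agar. Nothing pulls on the bonds during it, so their mobility, like p53's restraint, has little chance to show. The blister corresponds to withdrawal. If I drew the bonds as fixed, they would have to snap in place, and I would wrongly predict an evenly bright patch. Unlike the cell biologist, I needn't add a stress, since my shock provides one. I have to account for it.

The particulars come from membrane physics. Stretching drives bonds toward close contact much more strongly than diffusion can, and even a nearly saturated layer gives way with its bonds intact. So I will draw linker-free holes in a fairly even background, without prominent rims, and enlarge the patch by roughly their area. Crowding slows water and solute in the gap, so I will keep the holes small, closely spaced and near the edge. To test the drawing, I will image lipid and linker separately from the first seconds, looking for domes over the holes and a constant background-subtracted linker total.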